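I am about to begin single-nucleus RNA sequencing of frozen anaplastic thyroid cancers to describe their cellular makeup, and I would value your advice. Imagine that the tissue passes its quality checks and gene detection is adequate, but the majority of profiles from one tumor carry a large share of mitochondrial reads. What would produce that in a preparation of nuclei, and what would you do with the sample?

I would keep the sample. This happens in a subset of anaplastic thyroid cancers even when the RNA is sound, and tissue sections show the signal too, so it does not require nuclear isolation. Its origin is unsettled. Apoptosis can accompany it, which makes cell death a candidate, but viable, mitochondria-rich tissue has not been excluded.

Either way, the usual 5% rule risks discarding real nuclei. These profiles come from both the microenvironment and the epithelial lineage, and the latter, presumably malignant, may barely appear in the remaining data.

Work from tissue with an RNA integrity number of 7 or above. After ambient correction and doublet removal, apply your normal gene and count limits with a mitochondrial maximum of 50%. That is enough to save the cluster, though its merits relative to lower maxima are unmeasured. Regress mitochondrial content out in SCTransform and cluster, expecting that the group may still stand apart. Subcluster it and read several markers for each lineage. Exclude whatever is short of genes and intronic reads and also lacks an identity. Annotate the others by lineage, flag them as high-mitochondrial and include them.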